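An apple geneticist would naturally assume that a cutoff for recognising clonal seeds, based on their DNA match to the mother, transfers between related trees. Yet some trees, for unknown reasons, match even their own DNA poorly when lightly sequenced, so their clones are scored as sexual offspring. A test fitted to ordinary members of a class can selectively exclude an unusual group.

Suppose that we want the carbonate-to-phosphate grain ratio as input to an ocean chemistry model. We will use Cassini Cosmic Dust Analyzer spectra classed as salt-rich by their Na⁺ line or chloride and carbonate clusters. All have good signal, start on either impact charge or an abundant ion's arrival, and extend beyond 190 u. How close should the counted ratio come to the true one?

Here too, candidates must pass a test built for typical members, and failures may fall on one group. The salt-rich criteria correspond to the borrowed cutoff, and phosphate grains to the unusual clones. A recording started by arriving Na⁺ omits that line. Carbonate grains still qualify through their clusters, whereas phosphate grains apparently drop out. The ratio will probably be nearly three times too high.

The geneticist can set a separate cutoff, but no cutoff restores an unrecorded line. Instead, establish each spectrum's trigger mode and recount both subtypes among impact-triggered spectra alone, roughly a third of the class. Multiplying the raw ratio by that share is only a rough substitute. Report both ratios, because the restriction overcorrects if phosphate grains trigger on impact more readily.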